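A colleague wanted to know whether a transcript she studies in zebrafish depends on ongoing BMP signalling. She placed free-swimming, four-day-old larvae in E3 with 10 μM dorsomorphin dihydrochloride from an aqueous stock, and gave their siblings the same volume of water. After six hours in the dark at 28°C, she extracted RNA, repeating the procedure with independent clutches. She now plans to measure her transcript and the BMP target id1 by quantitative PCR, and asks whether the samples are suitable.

The samples are suitable, and she should run the PCR as planned.

There is a known concern with this water-dissolved salt when treatment starts at late blastula. Embryos still enclosed in chorions are reported to dorsalize much less at 10 μM, so those embryos should be dechorionated first. The observation comes from one laboratory and was not quantified, and the presumed barrier to the drug has not been tested directly.

Her animals, however, were already swimming freely at four days. They had hatched before exposure, so there was no chorion to remove. Neither pronase treatment nor a comparison of intact and dechorionated groups has any place here, and water was the correct vehicle control.

She should normalize both transcripts to stable reference genes, compare drug with water within each clutch, and treat clutches as the biological replicates. A fall in id1 would support successful pathway inhibition. If her transcript also falls, that is consistent with BMP dependence, subject to the usual caution that dorsomorphin has other targets. If id1 is unchanged, she should check the stock and exposure conditions.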